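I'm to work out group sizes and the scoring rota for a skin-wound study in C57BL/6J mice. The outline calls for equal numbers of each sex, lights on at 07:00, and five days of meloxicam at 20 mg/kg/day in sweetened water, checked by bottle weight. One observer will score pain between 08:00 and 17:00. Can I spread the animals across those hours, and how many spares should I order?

Treating those slots as interchangeable assumes that the background treatment holds still all day. Yet the animals dose themselves, on their own clock. Where replenishment is concentrated in a few hours and removal is rapid, an acceptable average hides a large rise and fall.

These mice will do most of their drinking before the observer arrives, and meloxicam then halves every 2.3 hours or so. Without more drinking, the 17:00 mouse would have about 7% of its 08:00 level. Late scores might therefore be worse, though I can't be sure, since tissue effects may persist. Randomising slots would spread any bias while leaving the animals just as poorly covered.

Spares are no solution either. This dose, over five days, is known to inflame the stomach and intestine, and can bring females to humane endpoints. I'd be budgeting for avoidable harm, and might read it as a sex difference in recovery.

The analgesic has to change before I count anything, because good bottle weights won't keep daytime meloxicam within the estimated therapeutic range. I'll propose carprofen to the vet, with separate cover around surgery. Unless the regimen is already validated, I'll reserve mice of both sexes for gut histology and for dawn and dusk plasma, early and late in the course. Once pain relief is confirmed, I can fix numbers and slots.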